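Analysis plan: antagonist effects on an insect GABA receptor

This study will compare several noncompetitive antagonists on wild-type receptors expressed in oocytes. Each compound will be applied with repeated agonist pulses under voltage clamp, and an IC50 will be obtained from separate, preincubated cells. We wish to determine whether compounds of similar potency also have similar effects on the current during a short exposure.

Antagonists with matching IC50s can push the first response in opposite directions. On wild-type Drosophila RDLac with 1 μM GABA, fipronil inhibits at once, whereas 100 nM lotilaner adds roughly 30% to the average first peak and inhibits from the second. How widely this applies remains unsettled, so we will examine every compound for it.

The primary outcomes will be the first and second co-application peaks, each averaged separately over about ten cells, because pooling could cancel them.

Eligible cells will be unexposed and stable by the end of five baseline pulses at EC10 or below. No preincubation will precede co-application. Peaks and 30-second currents will be normalized to the fifth baseline pulse.

We will accept a series if, in separate cells at 100 nM, fipronil inhibits pulse one and an inactive enantiomer of known chiral purity averages within about 10% of baseline.

Where later peaks are inhibited, a first peak at or below the inactive control will count as ordinary onset. A raised one will be reported separately, alongside the IC50.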